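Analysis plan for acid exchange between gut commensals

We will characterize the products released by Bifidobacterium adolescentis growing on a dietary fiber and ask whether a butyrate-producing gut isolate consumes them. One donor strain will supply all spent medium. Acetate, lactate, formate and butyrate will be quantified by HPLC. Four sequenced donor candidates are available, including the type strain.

Donor eligibility will be settled before any feeding data are collected, because a strain-specific defect could be mistaken for a species trait. Defaulting to the type strain offers no protection. Gardnerella vaginalis ATCC 14018 is a type strain, yet it contains a premature stop in its pyruvate formate-lyase gene and lacks detectable formate output. UPII 315-A and other Gardnerella release this acid, which another vaginal anaerobe can consume. Whether our candidates have comparable defects is unknown.

We will first confirm each candidate's identity and compare its genes for acetate, lactate and formate production with those of other B. adolescentis genomes. Atypical stops, frameshifts or truncations will disqualify a candidate regardless of homology score.

Remaining strains will be grown anaerobically on the fiber in triplicate for about 48 hours. Net secretion will equal the culture concentration minus that of matched uninoculated medium. Selection will rest on intact pathways and measured secretion, with type status serving solely as a tiebreaker.

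Uptake will then be calculated as the concentration in mock-inoculated spent medium minus that in recipient cultures. Yields will be reported for the selected strain and medium only.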